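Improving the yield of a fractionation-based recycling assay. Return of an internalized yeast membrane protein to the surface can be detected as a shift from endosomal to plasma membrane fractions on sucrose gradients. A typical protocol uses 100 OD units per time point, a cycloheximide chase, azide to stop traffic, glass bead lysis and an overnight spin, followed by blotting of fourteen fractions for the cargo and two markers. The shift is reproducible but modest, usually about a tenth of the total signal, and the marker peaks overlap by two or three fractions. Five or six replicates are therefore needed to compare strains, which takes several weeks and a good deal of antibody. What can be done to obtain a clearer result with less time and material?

First try omitting cycloheximide, which can block recycling of the permease Fur4 and may be shrinking your shift. Instead, express the cargo from a GAL promoter and repress with glucose for 20 minutes before internalization. Other cargoes may differ, so compare return with and without the drug.

I would also replace the gradients with a surface measurement in intact cells, since overlapping peaks obscure small shifts.

If the cargo is a transporter, measure 1 to 2 minute substrate uptakes during the drug-free chase, using about one OD unit per point. Otherwise, add an extracellular fluorogen-activating tag and follow surface return by flow cytometry with a membrane-impermeant dye, after checking that the fusion traffics normally. Either allows replicated strain comparisons in a day or two. Include a recycling mutant such as rcy1Δ to establish the assay's range.

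If you only need to compare general recycling, FM4-64 efflux takes under an hour and needs no tagging. Should fractionation remain essential, blot just the pooled endosomal and plasma membrane peaks, omitting the overlap, to confirm your key comparison.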